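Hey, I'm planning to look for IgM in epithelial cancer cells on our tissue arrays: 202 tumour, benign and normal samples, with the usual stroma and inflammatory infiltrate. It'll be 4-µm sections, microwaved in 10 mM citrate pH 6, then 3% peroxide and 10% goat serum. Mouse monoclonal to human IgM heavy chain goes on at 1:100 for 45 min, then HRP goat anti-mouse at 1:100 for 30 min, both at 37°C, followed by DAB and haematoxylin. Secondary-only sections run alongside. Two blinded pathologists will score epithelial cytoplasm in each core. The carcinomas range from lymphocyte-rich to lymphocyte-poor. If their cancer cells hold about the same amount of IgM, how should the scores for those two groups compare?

HRP deposits insoluble DAB right where the antibody has bound, and haematoxylin shows which cell that deposit belongs to. Your readout therefore keeps track of where the IgM is, whereas a tissue lysate would pool it from every cell type.

Infiltrating B cells and IgM plasma cells will stain, some strongly, but they would only raise your scores if they were routinely mistaken for carcinoma cytoplasm. A 4-µm section is thinner than a single cell, so there is little overlap, and pathologists can readily distinguish small lymphocytes and plasma cells from large, cohesive tumour cells. An occasional ambiguous cell within a tumour nest won't shift the score for a whole core. Since your two readers are scoring only epithelial cytoplasm, the infiltrate stays out of the measurement.

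So the two groups should score about the same, with the usual scatter between cores and readers. The lymphocyte-rich cores may look browner overall because of their stained immune cells, which give you a handy internal positive control.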